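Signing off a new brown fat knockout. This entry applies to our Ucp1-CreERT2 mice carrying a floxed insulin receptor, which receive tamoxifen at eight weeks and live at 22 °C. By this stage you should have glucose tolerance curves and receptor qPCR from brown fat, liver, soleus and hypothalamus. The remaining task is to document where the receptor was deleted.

1. Hold off on adding qPCR tissues. This driver can recombine in a few choroid plexus cells while hypothalamus, striatum and peripheral organs show normal mRNA, so even a long panel can miss a site.
2. Breed the driver to Rosa26-tdTomato and give the usual tamoxifen course at eight weeks and 22 °C, because conditions affect the pattern. Cre-negative and undosed carrier controls reveal background and leak, respectively.
3. Inspect organs broadly for fluorescence, then section them. Preserve the plexus within the ventricles, as it is easily lost.
4. Isolate each labeled structure from knockouts and run PCR for the deleted receptor allele. Surrounding tissue dilutes the signal, and reporters can overstate deletion.
5. If receptor loss at an extra site could explain the glucose curves, separate the possibilities with local deletion or another driver.
6. Name the choroid plexus in the specificity statement and say whether you examined it. The line remains highly selective for brown fat, and the slim evidence for this exception shows only reporter labeling.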